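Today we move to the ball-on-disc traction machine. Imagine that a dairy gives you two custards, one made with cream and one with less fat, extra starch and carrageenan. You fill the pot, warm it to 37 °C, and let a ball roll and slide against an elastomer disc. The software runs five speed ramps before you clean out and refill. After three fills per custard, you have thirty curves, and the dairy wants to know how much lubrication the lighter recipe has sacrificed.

An engineer used to testing oils might throw away ramp one and average the others. But think about what is in the pot. Custard has a structure that shear and warmth can dismantle, and two recipes need not lose it at the same pace. If the lighter one loses friction faster, the later ramps will make it look like a better substitute than it was at the start.

So lay out each custard's curves in a grid, with fills as rows and ramp numbers as columns. Keep the timing and temperature identical for every row. Now average down the columns, speed by speed, and calculate standard deviations. Draw five panels with both custards in each. The first shows nearly intact dessert, and the rest show increasingly worked dessert.

Next, calculate (μ₁ − μ₅)/μ₁ for each fill at the low-speed friction peak, and compare that fractional drop between recipes.

Could the disc simply be wearing in? Clean it and refill. If the high initial friction comes back, permanent wear cannot explain the fall.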